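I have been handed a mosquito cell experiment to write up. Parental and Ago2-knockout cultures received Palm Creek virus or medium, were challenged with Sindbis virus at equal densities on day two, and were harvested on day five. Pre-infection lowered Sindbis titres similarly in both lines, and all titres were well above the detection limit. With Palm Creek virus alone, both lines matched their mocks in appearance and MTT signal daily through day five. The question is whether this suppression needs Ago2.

The knockout stayed as healthy as its parent while carrying the first virus, right through to harvest. That matters because cells without RNA interference can be badly injured by a normally harmless virus. Dying cells make little challenge virus, so injury can stand in for a lost exclusion mechanism. Equal starting densities would not have reassured me, and neither would agreement between challenge-only controls.

Here, though, microscopy and MTT cover the right cultures over the whole experiment, and neither shows injury. I can compare the lines in the ordinary way.

For each replicate, I will calculate log10(challenge-only titre / pre-infected titre) within each line. Then I will estimate the difference between lines with a confidence interval, which tells me how large an Ago2 contribution could have gone unnoticed. The titres are comfortably measurable, so the assay floor is not making the lines look alike.

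I will put the viability readings beside the titres and write that Ago2 is not required for exclusion with this virus pair under these conditions.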